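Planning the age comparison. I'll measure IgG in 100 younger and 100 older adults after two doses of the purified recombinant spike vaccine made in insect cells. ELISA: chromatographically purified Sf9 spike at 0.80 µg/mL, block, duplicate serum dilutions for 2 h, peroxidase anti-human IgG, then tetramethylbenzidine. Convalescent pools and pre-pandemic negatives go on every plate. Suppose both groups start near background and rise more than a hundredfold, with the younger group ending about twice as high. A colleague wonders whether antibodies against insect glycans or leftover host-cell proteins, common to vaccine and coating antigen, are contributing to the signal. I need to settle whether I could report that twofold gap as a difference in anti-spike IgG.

The colour reports any IgG that stays on the coated well, so I take the colleague's question seriously. Vaccination could raise antibodies to insect material shared with the coating antigen. Low baselines show that pre-existing reactivity is negligible, but neither they nor the pre-pandemic negatives exclude a vaccine-induced response.

How big would it have to be? If true anti-spike IgG were equal between groups, insect-directed antibodies would have to supply at least half of the younger group's signal, amounting by themselves to some fifty times baseline or more. If they simply contributed the same small fraction in both groups, the ratio would be unchanged.

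For host-cell proteins, that size looks implausible. Both preparations are purified, so contaminants should be a small part of the dose and, at a rough guess, a few percent of an already light coating. Only those present in both count. Their limited binding capacity must be set against a well coated mostly with a strongly immunogenic protein, read at high serum dilution. If the vaccine had raised no anti-spike antibody, I would expect a weak signal that diluted out quickly, well short of a hundredfold rise.

Glycans deserve separate thought because they sit on spike itself and survive purification. However, Sf9 cells mainly make short mannose-rich structures, with little of the core alpha-1,3 fucose that makes some insect glycans strongly antigenic. I would expect any response to them to be minor beside the response to spike's protein surface.

So yes, I would report the result as roughly twofold higher anti-spike binding IgG in the younger group, using values from the assay's quantitative range and stating the antigen source. Running a subset against mammalian-expressed spike would answer the colleague directly, but I expect the gap to hold and would not make reporting depend on it.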